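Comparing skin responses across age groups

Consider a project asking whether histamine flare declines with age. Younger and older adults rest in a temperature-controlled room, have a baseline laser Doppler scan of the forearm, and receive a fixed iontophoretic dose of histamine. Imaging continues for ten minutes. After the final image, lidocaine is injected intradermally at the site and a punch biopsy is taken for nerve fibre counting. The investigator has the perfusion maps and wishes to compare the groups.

Whenever a protocol includes an intradermal injection, locate it on the timeline. One given shortly before a challenge can contribute vasodilation even though the skin is flat and does not itch. A 100 µl dose of saline gives some 3 cm² of flare, to which 1 mg furosemide adds another 3–4 cm². Findings differ among laboratories, and anyone injecting a pretreatment should verify its effect by imaging it alone first.

In this project, the needle enters only after imaging has ended. It cannot have affected any map, and a conventional comparison of independent groups is appropriate.

For each participant, calculate a cutoff two standard deviations above mean baseline pixel perfusion. Multiply the number of connected pixels exceeding it around the histamine site by the area of one pixel. Choose a single summary in advance, such as the area at ten minutes, and compare the groups with Welch's t test if the distributions are reasonably symmetrical. Present the difference in square centimetres with a confidence interval, making no correction for lidocaine.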